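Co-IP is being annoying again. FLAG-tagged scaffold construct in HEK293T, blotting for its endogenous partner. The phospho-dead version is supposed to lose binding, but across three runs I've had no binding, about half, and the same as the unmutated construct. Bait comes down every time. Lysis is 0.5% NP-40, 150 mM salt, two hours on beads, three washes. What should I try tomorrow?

Tomorrow I'd run unmutated, phospho-dead and empty vector side by side with fresh phosphatase inhibitors. If those are missing or old, my best bet is that the unmutated bait loses phosphate to varying degrees, leaving you comparing two background signals. Use 10 mM sodium fluoride, 10 mM beta-glycerophosphate and 1 mM activated orthovanadate, plus protease inhibitors, in both lysis and washes. Keep everything cold, and harvest at matched confluence and time since feeding.

The next suspect is variable sticking to the beads, which would show as partner in the empty vector lane. Cut binding to one hour, wash four or five times, move the beads to a fresh tube for the last wash, and elute with 3xFLAG peptide at 150 µg/ml. If background persists, split the beads and compare 150 and 250 mM salt washes.

Uneven expression could also do it, because excess mutant can drive weak binding. Quantify partner relative to recovered bait on unsaturated blots, including your three old runs. If binding tracks expression, transfect three to five times less DNA next time.

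To test phosphate dependence directly, treat some inhibitor-free unmutated lysate with lambda phosphatase before the IP, alongside a mock treatment. If binding survives, it may not need phosphorylation. If it disappears but the mutant still binds, consider a second site or dimerisation with endogenous scaffold.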